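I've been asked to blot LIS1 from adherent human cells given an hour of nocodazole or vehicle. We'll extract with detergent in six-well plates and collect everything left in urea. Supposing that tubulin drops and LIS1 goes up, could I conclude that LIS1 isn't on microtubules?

This fraction is defined only by failing to wash off. Leftovers are usually mixtures, and assigning them to one source exaggerates it. Sequencing reads that fail to match a mammalian host get called bacterial in this way, although they include host repeats.

My leftovers include nuclei, so any LIS1 gained there would mask LIS1 lost from microtubules. I could reject a real association. In fact, nocodazole does raise residual LIS1, dynein, dynactin and BICD2, apparently by sending them to the detergent-resistant nuclear envelope.

A rise would therefore suggest relocation and leave microtubule binding open. I'd confirm that MAP4 falls and see whether dynein rises alongside LIS1. Then I'd stain LIS1 in drug and vehicle wells, both intact and extracted, looking for a nuclear rim that withstands the detergent.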